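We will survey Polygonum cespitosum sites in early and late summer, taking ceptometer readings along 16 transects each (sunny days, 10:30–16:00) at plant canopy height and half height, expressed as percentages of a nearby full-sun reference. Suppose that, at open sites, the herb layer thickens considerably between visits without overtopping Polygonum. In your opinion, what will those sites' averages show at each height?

A ceptometer responds to photosynthetically active light arriving from above, so it registers foliage higher than the wand. At Polygonum canopy height, herbs that do not overtop the plants intercept almost none of that light. At half height, added foliage in the upper half of the stand shades the sensor, whether it belongs to Polygonum or its neighbours. Without thickening, both percentages would stay roughly constant.

A lower sun in late summer or late afternoon could imitate thickening by lengthening both tree shadows and light paths through foliage. The full-sun reference corrects for incoming brightness but not for that geometry. However, at open sites sampled within the same daytime window, the effect should be small beside considerable herb growth, and encroaching tree shade would reveal itself by lowering the upper readings too.

The averages at canopy height should therefore remain high and change little, provided the wand is placed at the plants' current height on each visit. The half-height averages should fall clearly by late summer, widening the gap between the two levels.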